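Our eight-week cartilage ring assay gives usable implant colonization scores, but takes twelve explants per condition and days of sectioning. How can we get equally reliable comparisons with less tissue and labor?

Compare conditions within each animal, and replace most sectioning with a whole-implant readout.

1. Estimate animal, ring and section variance from your existing data. If animal differences dominate, six rings per condition, matched by site across six animals, may suffice. Check by resampling old results.
2. Share controls by testing several conditions together.
3. Halve each fixed construct vertically, stain nuclei, and image the cut face by confocal microscopy with automated counting. If implants come out cleanly, PicoGreen on unfixed digests is quicker, but cannot distinguish surface growth from invasion.
4. Keep histology for two representative rings per condition, embedded several to a block.

An eroding articular surface may release cells and mimic better recruitment. Evidence is mixed, so check whether counts track erosion on your old slides. If so, grade erosion on every cut face too.

Run both readouts on opposite halves of one batch before switching. If they disagree, keep your histological score and cut just three spaced levels per ring.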